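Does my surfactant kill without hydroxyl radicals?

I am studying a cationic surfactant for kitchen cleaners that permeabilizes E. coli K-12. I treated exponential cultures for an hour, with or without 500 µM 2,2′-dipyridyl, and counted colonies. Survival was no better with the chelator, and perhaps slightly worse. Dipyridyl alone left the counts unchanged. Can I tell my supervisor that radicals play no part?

Best answer: Not yet. Dipyridyl can be harmless alone and still increase the radical signal, DNA breaks and killing caused by a membrane-active compound. You need to show that it suppressed radicals in the cells that also received surfactant.

Run solvent and surfactant with 0, 250 and 500 µM dipyridyl, using at least three independent cultures. For every condition, count colonies and measure hydroxyphenyl fluorescein (HPF) fluorescence by flow cytometry, including no-dye controls. At each chelator dose, calculate killing as log10(CFU without surfactant / CFU with surfactant).

If signal and killing both drop, radicals may contribute. If the signal reaches baseline and killing persists, they are probably unnecessary. If the signal stays high or climbs, the test is inconclusive, and any extra killing points to an interaction with dipyridyl.

Whatever happens, compare killing and HPF with and without oxygen, omitting the chelator. Use anaerobic starters and purged medium, and confirm that an obligate aerobe cannot grow.

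Dipyridyl does protect against some membrane-active agents, and nobody knows how often it backfires, so check with your own surfactant.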